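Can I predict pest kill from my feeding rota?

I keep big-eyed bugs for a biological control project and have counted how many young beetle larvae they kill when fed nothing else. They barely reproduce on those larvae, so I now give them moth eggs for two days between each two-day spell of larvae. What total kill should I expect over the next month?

Expect well under half the larvae-only total. Your baseline came from undernourished bugs, whereas well-fed ones can apparently coast through two days while passing up most poor prey. Multiply the baseline total by the fraction of time on larvae, 0.5, and again by relative appetite during those spells, provisionally 0.3. That gives about 15%. The appetite figure is borrowed from limited evidence in another predator, so count survivors over several cycles, subtracting losses in bug-free dishes. Longer gaps or smaller reserves should push it upward.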